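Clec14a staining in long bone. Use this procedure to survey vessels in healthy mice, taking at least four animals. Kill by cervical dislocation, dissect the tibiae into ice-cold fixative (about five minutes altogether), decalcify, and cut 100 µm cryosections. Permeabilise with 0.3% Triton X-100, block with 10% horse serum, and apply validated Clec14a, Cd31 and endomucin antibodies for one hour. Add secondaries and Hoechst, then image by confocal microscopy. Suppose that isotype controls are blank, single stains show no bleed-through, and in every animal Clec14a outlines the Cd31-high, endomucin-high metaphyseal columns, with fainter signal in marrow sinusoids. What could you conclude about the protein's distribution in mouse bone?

Following the protein from the living vessel onwards, the first chance for change comes when circulation stops. Clec14a expression is favoured by low shear, so death could in principle induce it. But producing this pattern would take transcription, translation and delivery to the membrane, requiring roughly an hour or more. Your bones reach ice-cold fixative in five minutes, and chilling suppresses synthesis even while the fixative is still diffusing inwards. That interval also leaves little opportunity for wholesale shedding or degradation.

Once crosslinked, the protein should largely stay put through decalcification, sectioning and Triton extraction. Decalcification can damage epitopes, particularly if you use acid rather than EDTA, but your clear staining shows that ample antigen survives. The antibodies may leave some of it unlabelled, because an hour is short for reaching the middle of a 100 µm section. That would cause fading with depth, however, and is unlikely to sort vessels by type in every animal. Compare columns and sinusoids at matching depths near the cut surface. At detection, your controls make nonspecific antibody binding and spillover from the bright Cd31 and endomucin channels unlikely explanations.

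You can conclude that Clec14a protein is present in the endothelium of healthy mouse tibia, with the strongest staining in the Cd31-high, endomucin-high (type H) metaphyseal vessels and weaker staining in marrow sinusoids. This very likely reflects its distribution in life, as a qualitative pattern for the bone and age you sampled.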